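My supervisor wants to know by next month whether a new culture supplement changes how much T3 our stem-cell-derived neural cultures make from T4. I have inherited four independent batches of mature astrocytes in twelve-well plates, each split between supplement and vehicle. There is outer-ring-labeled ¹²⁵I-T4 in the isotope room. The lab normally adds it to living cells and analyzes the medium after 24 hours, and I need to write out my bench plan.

Will the T3 reach the medium? I would doubt it with precursor-rich cerebral organoids around day 20, which can have active deiodinase-2 and still release none that is detectable, possibly because they keep or degrade it. For those I would use sonicates with unlabeled T3. These cells are mature astrocytes, though, and they export the T3 they make. The normal assay suits them, and it addresses our question about living cells.

1. I will purify the tracer on LH-20 on the day of use to remove free iodide.
2. I will prepare one stock of serum-free assay medium with tracer and a known T4 concentration, then divide it between supplement and vehicle. Rates are comparable only at equal T4.
3. I will rinse age-matched wells and add the same volume to each. Cell-free wells of both media will serve as blanks.
4. I will incubate at 37°C for 24 hours. In the first run, I will also sample spare wells earlier to confirm that T3 accumulates linearly and less than 20% of the T4 is used. If necessary, I will shorten the incubation.
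5. I will collect the medium on ice, then wash and lyse the cells to measure protein.
6. I will mix the medium with two volumes of cold methanol, centrifuge it, dilute the supernatant with 20 mM ammonium acetate, and inject it for chromatography with radiation detection.
7. I will subtract the matching blank from the fraction of counts in T3 and double the remainder, because half the label from converted T4 leaves as iodide. Multiplying by total pmol T4 in the well and dividing by mg protein and hours gives the rate.
8. I will average replicate wells and compare supplement with vehicle within each batch.

I will report the outcome as net T3 release from living astrocytes.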